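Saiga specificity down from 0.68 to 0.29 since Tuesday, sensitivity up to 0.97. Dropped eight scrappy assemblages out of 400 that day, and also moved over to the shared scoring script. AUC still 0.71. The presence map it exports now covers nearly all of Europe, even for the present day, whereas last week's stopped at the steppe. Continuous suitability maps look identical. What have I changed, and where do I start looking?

Almost certainly the shared script is using a lower threshold to turn suitability into presence. That raises sensitivity, cuts specificity and expands the binary map while leaving AUC and the continuous maps alone. Removing eight of 400 assemblages couldn't do that at a fixed cutoff.

Print the threshold from both scripts and look at how each chooses it. Most likely the rule differs, for example minimum training presence or a fixed high sensitivity where you previously maximised TSS. Next, look for a hard-coded value left over from another species. If the numbers match, check for a scale mismatch, such as a cutoff from logistic output applied to cloglog predictions.

To confirm, pass last week's cutoff to the shared script with the current 392 assemblages. Specificity should return to about 0.68 and the map should retreat to the steppe. If it doesn't, compare the values each script holds for a few sites just before thresholding. Running the old script on the same 392 will also show whether the dropped assemblages shifted an automatically chosen cutoff.

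Then make the threshold rule an explicit argument and save its value with each output, ideally choosing it from calibration data so the fossils remain an independent test. Tell whoever maintains the script, as others may be getting the same default.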